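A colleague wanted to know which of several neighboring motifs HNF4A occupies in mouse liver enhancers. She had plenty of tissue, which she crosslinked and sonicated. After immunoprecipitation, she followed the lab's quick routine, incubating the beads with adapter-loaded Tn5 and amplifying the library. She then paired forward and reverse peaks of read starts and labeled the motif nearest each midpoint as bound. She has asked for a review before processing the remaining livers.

Sonicated ChIP fragments span the crosslink, so their forward 5′ ends lie left of the site and their reverse ends lie right. Her midpoints depend on that arrangement. On-bead tagmentation can put both strands' ends on both sides and favor longer fragments, giving poorer resolution than ligation. Neither extra Tn5 nor a shift for its 9 bp duplication will restore the separation.

For the remaining livers, she should ligate adapters to the sonicated ends. That means shearing consistently short, eluting, reversing crosslinks and purifying, followed by end repair, A-tailing, T4 ligation and indexing PCR. She should remove adapter dimers while keeping short inserts, then sequence paired-end. Each site is then (forward mode + reverse mode)/2.

The evidence covers only a few yeast factors, so she should check her own libraries. Around strong, isolated motifs, she can subtract background and calculate (forward ends left + reverse ends right)/(all ends). Values near 1 mean clean separation, and 0.5 means complete mixing. If her existing data are mixed, she should use fragment-coverage summits and measure their error against those motifs.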